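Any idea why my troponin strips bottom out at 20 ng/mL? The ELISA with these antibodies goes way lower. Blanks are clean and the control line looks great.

Most likely you're near the limit of an unoptimised gold strip. An ELISA has enzyme amplification and long incubations, whereas a test line gets seconds to capture passing analyte. Clean blanks give you room to push, so I'd try these in order:

1. Allow more binding time. Premix sample and conjugate for 10 minutes, then run it. If that helps, slow the assay with a 135 to 180 s/4 cm membrane.
2. Improve capture. Stripe at 1.5 to 2 mg/mL and swap the antibodies' positions, since the best ELISA orientation may not transfer.
3. Check the conjugate, because a strong control line doesn't prove it binds troponin. Compare coupling at pH 7.5, 8 and 9 on 40 nm gold, then titrate the amount per strip.
4. Check the standard. Free troponin I is unstable and sticks to plastic and pads, so dilute fresh I-T-C complex in negative serum, provided your pair recognises it.

For the quickest diagnosis, run 0, 1, 5 and 20 ng/mL on padless half strips, with and without premixing, and put the same dilutions through the ELISA. Improvement from removing the pads alone points to adsorption or poor release.

Around 1 ng/mL is a reasonable goal for gold. If you need clinical cutoffs of tens of pg/mL, move to europium particles and a reader.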